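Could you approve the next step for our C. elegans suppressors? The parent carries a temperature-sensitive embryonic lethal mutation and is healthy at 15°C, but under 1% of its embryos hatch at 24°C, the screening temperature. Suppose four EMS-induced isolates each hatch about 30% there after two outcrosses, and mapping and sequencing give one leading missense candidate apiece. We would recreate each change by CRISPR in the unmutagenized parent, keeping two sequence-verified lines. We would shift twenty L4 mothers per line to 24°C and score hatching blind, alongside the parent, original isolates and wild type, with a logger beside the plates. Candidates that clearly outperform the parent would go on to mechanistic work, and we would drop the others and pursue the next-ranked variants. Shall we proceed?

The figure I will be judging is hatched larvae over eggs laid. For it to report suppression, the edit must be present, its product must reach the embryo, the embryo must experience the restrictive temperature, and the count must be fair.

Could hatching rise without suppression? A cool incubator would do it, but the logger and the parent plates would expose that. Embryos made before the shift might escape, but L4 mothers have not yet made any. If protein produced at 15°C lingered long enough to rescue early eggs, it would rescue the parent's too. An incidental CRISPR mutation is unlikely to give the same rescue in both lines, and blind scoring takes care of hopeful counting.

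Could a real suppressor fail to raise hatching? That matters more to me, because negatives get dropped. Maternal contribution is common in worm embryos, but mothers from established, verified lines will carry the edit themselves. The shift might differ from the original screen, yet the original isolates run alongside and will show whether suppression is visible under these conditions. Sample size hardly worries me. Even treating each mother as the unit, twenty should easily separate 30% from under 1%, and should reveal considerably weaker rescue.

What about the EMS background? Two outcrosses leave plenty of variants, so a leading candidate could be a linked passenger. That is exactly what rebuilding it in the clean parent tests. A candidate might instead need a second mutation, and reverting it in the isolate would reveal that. One leading candidate does not exclude that, since weak modifiers could escape mapping and still be retained whenever survivors were picked. So would a partial contributor, stripped of its help, still beat the parent? Only if it lifts embryos over the level of function needed to hatch. With the parent below 1%, my readout is at its floor. An embryo that is far short and one that is almost rescued both count as dead, and more mothers would do little to tell them apart. The original isolate would not warn me, because it keeps its helpers.

I cannot tell whether any of these four behaves that way, but the plan would drop it if it did. I need a condition where a small gain changes the count. Since the parent is healthy at 15°C, there must be a temperature below 24°C at which its embryos start to survive, and I would expect weak rescue to show there.

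I approve the edits, but not rejection on the 24°C result alone. We should first step the parent down through 23.5 and 23°C, going lower if needed, until some embryos hatch. Then we should score the edited lines, parent and isolates together at those temperatures as well as 24°C. Rescue in both lines under the milder conditions keeps a candidate in, and reversion can wait for those that still show nothing.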